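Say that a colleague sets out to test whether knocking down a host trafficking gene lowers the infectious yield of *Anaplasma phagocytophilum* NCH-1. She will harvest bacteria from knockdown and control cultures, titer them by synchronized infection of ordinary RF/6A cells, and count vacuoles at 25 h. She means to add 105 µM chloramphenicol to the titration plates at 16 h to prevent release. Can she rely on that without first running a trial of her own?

**Review:** Yes. This dose and timing are established for NCH-1 in RF/6A cells, and they keep vacuoles full and prevent reinfection through 26 h. Her knockdown affects only the cultures that produce the bacteria. The counting takes place in ordinary RF/6A cells, within that window.

She is right to include the drug. Without it, vacuoles begin to empty at about 18 h, and escaped bacteria form small secondary vacuoles. By 26 h, the count per cell is around four times lower than with release blocked. Her readout would reflect loss and spread in the titration plate as well as the yield she wants to measure.

She should proceed in this order.

1. Keep chloramphenicol out of both source cultures, since these must be free to produce progeny.
2. Harvest both in the same way, sonicate briefly, and inoculate immediately. Infectivity roughly halves in an hour in medium at 37°C, so a delay for one sample could mimic a knockdown effect.
3. Dispense duplicate twofold series onto confluent RF/6A cells in 96-well plates, with 100 µL in each well, and start the clock.
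4. Give the plates 3 min at 1,000 × g and 1 h at 37°C under 5% CO₂. Rinse twice with warm Hanks solution and replace it with antibiotic-free medium.
5. **Add chloramphenicol to 105 µM (34 µg/mL) at 16 h, and do not remove it before fixation.**
6. At 25 h, apply ice-cold methanol for 10 min, then stain with P44 antiserum and DAPI.
7. Average the double-positive vacuoles in four 40× fields per dilution, choosing dilutions with under 50 per field and successive halving.

Each titer equals that average × (well area ÷ field area) × fold dilution ÷ 0.1 mL. She should multiply each titer by its harvest volume and report the knockdown yield as a fraction of the control yield.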